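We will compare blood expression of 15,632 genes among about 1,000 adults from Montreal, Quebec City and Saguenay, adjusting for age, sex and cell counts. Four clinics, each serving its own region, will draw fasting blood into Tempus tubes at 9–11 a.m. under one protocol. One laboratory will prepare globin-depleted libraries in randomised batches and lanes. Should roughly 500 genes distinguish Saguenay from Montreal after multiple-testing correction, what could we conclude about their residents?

Tempus tubes lyse blood cells and inactivate RNases on mixing, which fixes the expression profile essentially at the moment of collection. That matters because clinic and region coincide here, so a clinic effect could not be adjusted away. To generate hundreds of differences, the clinics would need to alter transcripts systematically, most plausibly by leaving live cells waiting for different times or by sampling at different hours or after meals. Immediate lysis and the shared fasting, 9–11 a.m. protocol close those routes. Ordinary variation in transport has little effect on stabilised RNA, and randomised preparation in one laboratory keeps library and lane effects from tracking region. Clinic handling is therefore an unlikely explanation.

We could reasonably conclude that the sampled Saguenay and Montreal residents differ in average blood expression at roughly 500 genes, about 3% of those tested, beyond differences in age, sex and measured cell counts. We will report the direction and size of these differences as associations with region, whose causes could include environment, lifestyle and ancestry.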